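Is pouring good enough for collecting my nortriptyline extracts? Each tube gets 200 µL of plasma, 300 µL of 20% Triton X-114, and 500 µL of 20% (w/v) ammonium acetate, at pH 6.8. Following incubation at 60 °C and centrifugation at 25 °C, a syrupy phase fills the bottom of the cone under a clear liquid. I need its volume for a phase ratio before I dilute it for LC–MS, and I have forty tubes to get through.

Most people would decant the clear liquid and measure the syrupy phase, and that is the right choice here.

Decanting falls short when the surfactant has aqueous liquid below it as well as above, which can happen at final ammonium acetate concentrations of 20–30%. In that case you need a microsyringe to empty the bottom layer before measuring. Your 20% is the stock concentration, however. Putting 500 µL into a total of 1,000 µL gives 10% in the tube, where two layers are expected. Your description of syrup filling the bottom of the cone agrees with that.

Go ahead and pour each aqueous layer into a separate tube, keeping the viscous phase behind. Measure both, and divide the surfactant volume by the aqueous volume to get the phase ratio. Then dilute the extract with ethanol and note the final volume for your concentration calculations. Write the final salt concentration in your protocol too, so that the next person does not confuse it with the strength of the stock.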